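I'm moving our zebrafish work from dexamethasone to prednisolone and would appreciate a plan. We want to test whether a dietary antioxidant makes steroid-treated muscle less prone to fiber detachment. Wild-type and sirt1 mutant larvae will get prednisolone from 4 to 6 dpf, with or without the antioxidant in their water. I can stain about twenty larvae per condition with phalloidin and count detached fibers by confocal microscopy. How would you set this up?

Build in a final hour at 39 °C, with the larvae awake, before you fix them. With dexamethasone, two days of exposure switches on atrophy genes but leaves fibers looking intact. If prednisolone behaves similarly, direct fixation could leave no damage for your antioxidant to prevent. Heating brings out mild detachment in dexamethasone-treated wild types and more in sirt1 mutants. Its transfer to prednisolone needs checking, so start with a pilot.

1. Give each genotype steroid or vehicle, and divide each group between 39 °C and 28.5 °C.
2. Fix promptly, stain, and count blind, looking for fibers recoiled from somite boundaries.
3. Shorten the heating if vehicle-treated wild types are injured. If nothing detaches, check fbxo32 and trim63a induction in unheated siblings.
4. Once you have steroid-dependent detachment, repeat the design with and without antioxidant.

Watch that the groups swim comparably. Heat may work through swimming strain or through direct injury, and a sedating compound could mislead you if movement matters. Report any benefit as reduced susceptibility to detachment under heat challenge.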